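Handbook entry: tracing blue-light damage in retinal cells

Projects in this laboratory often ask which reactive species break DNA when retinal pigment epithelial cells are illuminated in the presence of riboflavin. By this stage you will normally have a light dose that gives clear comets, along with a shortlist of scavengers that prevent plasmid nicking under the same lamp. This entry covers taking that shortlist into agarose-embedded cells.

1. **Test every scavenger and solvent on cells kept dark.** Match the intended concentration, embedding, duration and temperature, and include buffer and a positive control. This step matters most, because comparing illuminated slides alone confuses reagent damage with lack of protection. Plasmid cannot reveal harm that requires a living cell. Carboxy-PTIO can protect it almost fully while giving lymphocytes comet scores near 60%, whether or not they receive plasma. This may not generalise, as some other cells and assays show no harm, so check it in ours.

2. **Adjust anything that scores above buffer beyond replicate variation.** Dilute it or shorten contact, then repeat the plasmid test, since a harmless dose may no longer scavenge. Substitute another compound if necessary. Avoid concentrated DMSO, which injures cells and can dissolve agarose.

3. **Collect a time course.** Include zero and several illumination times for scavenger and matched vehicle, in at least three independent experiments. Stay below maximum scores, because saturation hides differences.

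4. **Graph the raw scores.** Their shape separates the explanations. An elevated, level curve signals reagent damage. A normal baseline with a reduced slope signals protection. A curve matching vehicle from zero signals no protection, and only this warrants investigating uptake, depletion or an uninvolved target.

5. **Quantify only when dark scores are low and similar.** Protection equals 1 − (S − S₀)/(V − V₀), where S and V are illuminated scores with scavenger and vehicle, and S₀ and V₀ are the corresponding dark scores. The restriction exists because a toxic compound with a flat curve would come out as completely protective.

6. **Corroborate the species.** Use a chemically different scavenger or measure the species directly, because most of these reagents react with several targets.

7. **State what remains unknown.** If a dark control is absent or high, record the species' cellular role as undetermined and list reagent damage as a possible or observed confounder. Plasmid results then support claims about naked DNA only.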